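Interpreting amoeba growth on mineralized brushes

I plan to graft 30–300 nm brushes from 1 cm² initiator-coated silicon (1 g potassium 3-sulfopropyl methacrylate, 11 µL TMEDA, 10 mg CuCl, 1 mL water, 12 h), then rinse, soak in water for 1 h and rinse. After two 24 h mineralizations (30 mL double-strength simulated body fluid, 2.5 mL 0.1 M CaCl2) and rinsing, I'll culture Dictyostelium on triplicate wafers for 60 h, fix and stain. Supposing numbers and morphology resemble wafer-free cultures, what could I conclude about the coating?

Sixty hours allows Dictyostelium several doublings, so a coating that killed cells or substantially slowed division should leave fewer or visibly abnormal amoebae compared with the wafer-free cultures.

Could copper from the catalyst remain on the negatively charged brushes and affect the comparison? The 10 mg of CuCl sounds substantial, but the film can hold very little of it. A 300 nm brush covering 1 cm² contains roughly 40 µg of polymer, or about 0.15 µmol of sulfonate. Even fully loaded with Cu²⁺, it would carry only about 5 µg of copper, and the thinnest brush a tenth of that.

Sulfonates also bind copper mainly electrostatically, with little preference for it over calcium. Each mineralization bath supplies roughly 400 µmol of calcium, thousands of times the number of binding sites, along with far more sodium. Two 24 h soaks should therefore displace nearly all the copper into liquid that you discard. A trace might be trapped in the mineral, but it is unlikely to affect amoebae in growth medium. Moreover, copper toxicity would make the coating look worse, so it could not explain normal growth.

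You could therefore conclude that the mineralized brushes are compatible with Dictyostelium under these conditions. At the thicknesses tested, they cause no evident toxicity, growth inhibition or change in morphology over 60 h, within the precision of triplicate cultures.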